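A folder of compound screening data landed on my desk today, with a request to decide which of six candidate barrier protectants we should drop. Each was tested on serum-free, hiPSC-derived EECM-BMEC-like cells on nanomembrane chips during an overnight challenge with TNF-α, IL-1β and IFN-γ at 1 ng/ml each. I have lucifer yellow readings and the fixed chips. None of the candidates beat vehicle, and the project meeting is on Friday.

I cannot reject a compound until I know whether the challenge left a monolayer to protect. These cultures can shed cells at a tenth to a twentieth of that dose. A drug that tightens junctions would look useless beside patches of bare membrane.

Today I will stain nuclei and junctions on the saved chips and compare whole membranes with unstimulated controls. Since processing can also remove cells, I will confirm any holes in fresh, living cultures by phase contrast.

Those cultures will receive 0, 1, 10, 25, 50 or 100 pg/ml of each cytokine overnight, from the side used in the screen. I want a challenge that increases ICAM-1 and pushes blank-corrected lucifer yellow permeability past roughly 1.5 × 10⁻³ cm/min while largely preserving nuclear counts. About 25 pg/ml is my first guess, although evidence from one stem cell line may not transfer to ours. Ruined chips will be tallied as outcomes.

If coverage was lost, Friday's recommendation is to keep all six candidates and rescreen at the dose I establish.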